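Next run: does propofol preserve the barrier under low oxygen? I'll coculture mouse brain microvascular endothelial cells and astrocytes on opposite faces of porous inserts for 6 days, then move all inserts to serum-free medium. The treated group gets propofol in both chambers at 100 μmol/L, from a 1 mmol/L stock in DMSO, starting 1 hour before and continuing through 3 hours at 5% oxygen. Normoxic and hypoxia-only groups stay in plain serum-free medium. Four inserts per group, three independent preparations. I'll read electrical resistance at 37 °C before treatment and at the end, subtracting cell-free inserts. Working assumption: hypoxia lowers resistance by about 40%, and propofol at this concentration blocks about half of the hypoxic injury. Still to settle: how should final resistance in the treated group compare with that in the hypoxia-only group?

On the working assumption, hypoxia alone leaves about 60% of baseline resistance and propofol about 80%. However, reaching 100 μmol/L from a 1 mmol/L stock means 10% DMSO, in both chambers for 4 hours, in the treated group only. That is roughly 1.4 mol/L, a hundred times the usual 0.1%, and enough to disturb membranes, loosen junctions and injure cells. The damage should outweigh a 20-point benefit, and subtracting cell-free inserts won't correct it. I'll switch to a 100 mmol/L stock and match 0.1% DMSO across all groups. As written, treated resistance will most likely finish below hypoxia alone, because of the solvent.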